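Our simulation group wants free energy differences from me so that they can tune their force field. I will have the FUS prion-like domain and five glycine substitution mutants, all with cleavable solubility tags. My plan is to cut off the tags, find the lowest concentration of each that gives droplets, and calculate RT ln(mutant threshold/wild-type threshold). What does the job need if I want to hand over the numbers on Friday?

Everything in that formula rests on which wells I call negative. After tag removal, this domain can look clear for about 10 hours and then condense. If I score after lunch, I risk overestimating the thresholds. I can't count on the error cancelling in the ratio either, because the mutants need not share the same delay. The modelers could end up fitting differences in waiting time as interaction energies.

So I need an overnight run. I'll prepare each series with the tags still on, going to about 300 µM for the weak mutants, then add 1 µM protease and seal the chambers straight away to limit evaporation. Spare aliquots will confirm digestion at about 30 minutes. All six proteins will stay at 20°C for 12 hours.

Condensation may still be progressing then, so these will be apparent thresholds, and I shouldn't present the calculated differences as equilibrium free energies.

I'll add protease at 8 p.m. on Wednesday, image at 8 a.m. on Thursday, and send the thresholds and log ratios labeled as apparent values at 12 hours.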